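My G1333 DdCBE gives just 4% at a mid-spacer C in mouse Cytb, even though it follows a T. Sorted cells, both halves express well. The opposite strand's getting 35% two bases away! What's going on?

Most likely your split orientation is presenting the deaminase to the other strand. For a central C, G1333 tends to edit the strand opposite the one recognized by the TALE carrying the C-terminal half, probably because of how the reassembled enzyme faces the helix. The 35% shows that the pair gets into mitochondria, binds and reassembles well. A preceding T makes a C eligible, but its strand and distance from each TALE determine whether DddA can reach it, and two bases can matter a lot.

I'd try these in order:

1. Put G1333-C on the TALE recognizing the strand opposite your C, and G1333-N on its partner. In Cytb, a coding-strand C is on the light strand, so G1333-C goes on the heavy-strand TALE, and vice versa. Swapping needs no new arrays. The gain varies by site, so run your current pair alongside. If yours is already arranged this way, move on.
2. Test G1397 in both orientations in the same experiment, since the G1333 rule may not carry over. Its window differs, tending to favour Cs about 4 to 7 bases from the 3' end of the spacer on their own strand, so count where yours falls.
3. If none of the four works, move one or both TALE sites by 2 to 4 bases, keeping the spacer around 14 to 18 bp. Aim to put your C where the well-edited one sits now, counting along each C's own strand. You may also be able to cover the bystander with a TALE binding site.
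4. Once the preference is right, try DddA6 if you need more activity. I'd skip DddA11 for now, since your context is already ideal and its broader specificity invites more bystanders.

The less likely explanation is that your edit is made but selected against, which is plausible if it disables cytochrome b and you harvest late. Compare day 3 with day 10 to 14. Low at both points suggests geometry, while a decline at your site alone suggests selection. In that case, use high-glucose medium with pyruvate and 50 µg/mL uridine, and clone early.

Score the panel by amplicon sequencing, since 4% is near the noise in Sanger traces, and rank pairs by reads carrying only your edit. Also translate the bystander change using the mitochondrial code. If it's silent, you may be able to tolerate it. If it isn't, keep your current pair as a bystander control.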